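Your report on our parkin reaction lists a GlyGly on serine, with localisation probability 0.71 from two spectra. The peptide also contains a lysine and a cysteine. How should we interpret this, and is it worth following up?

Treat this as a probably modified peptide with an unresolved site. A probability of 0.71 is below the usual 0.75 cutoff, and an unusual linkage needs much stronger evidence. Lysine is the likeliest position, given parkin's known preference. It merits a quick recheck, but further experiments only if serine ubiquitination would change your conclusions.

1. Check the alkylating agent. Two carbamidomethyl groups from iodoacetamide have exactly the same mass as GlyGly, 114.043 Da, so overalkylation can mimic it. Search again with carbamidomethylation variable and GlyGly allowed on lysine, serine, threonine and cysteine.
2. Inspect both spectra for fragments separating serine from the other candidates. If trypsin cut after the lysine, that residue is unlikely to carry GlyGly, whereas a missed cleavage there fits lysine modification. Abundant serine and cysteine conjugates can both survive routine digestion, although thiols such as DTT cleave the latter. If none was used, consider the cysteine too, especially if it is parkin's catalytic Cys431.
3. If serine remains plausible, repeat with TCEP, chloroacetamide and a control lacking ATP. Denature in SDS at room temperature and keep the in-gel digestion short, since heat and long incubations at pH 8 can cleave esters. A ubiquitin-charged E2 and its active-site serine mutant, processed alongside, will show whether both linkages survive. Targeted EThcD should improve localisation, and signal without ATP would indicate an artefact.
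4. Before digestion, treat aliquots with DTT or 0.1 M NaOH. Thioesters are lost with either, serine esters only with alkali, and lysine linkages survive both.

I would report the serine site only if it is ATP dependent, alkali sensitive and clearly localised, ideally with loss in an alanine mutant.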